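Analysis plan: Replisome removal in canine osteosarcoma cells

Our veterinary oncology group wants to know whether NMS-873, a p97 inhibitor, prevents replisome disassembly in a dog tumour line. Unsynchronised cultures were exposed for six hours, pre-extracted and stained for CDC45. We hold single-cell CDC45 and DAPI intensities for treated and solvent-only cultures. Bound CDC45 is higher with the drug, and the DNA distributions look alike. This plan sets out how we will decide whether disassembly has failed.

The customary control is to compare endpoint phase fractions and accept a match as proof of normal cycling. However, those fractions depend on the relative lengths of the phases, and they stay the same if everything slows together. Inhibiting p97 for six hours seems to do this in human lines. Because unfinished forks carry CDC45, overlooking such an arrest would exaggerate the disassembly defect.

Our primary control will therefore be the DNA gained by cells marked before treatment.

**Collection.** Sister cultures will receive 10 µM EdU for 25 minutes, and one will be fixed as the baseline. The rest will be washed and only then given NMS-873 or solvent. We will sample after three hours, after six hours, and at the time a pilot shows that solvent-treated cells complete replication. Every sample will be stained for EdU, DNA and phospho-histone H3.

**Primary outcome.** Among labelled cells that have not divided, we will compute position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). We will subtract the baseline value, expected to be near 0.5, and compare the gains. A run will count only if the solvent cohort clearly moves towards 1.

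**Supporting outcomes.** We will report the shares of labelled cells that reach 4N or reappear in G1, together with the mitotic fraction. Separate cultures pulsed with EdU at the end will show ongoing synthesis.

**Decision rule.** Equal gains and normal synthesis will let us treat surplus G2 CDC45 as support for failed disassembly. A smaller gain will mean that stalled forks may contribute, which matching cells by DNA content cannot exclude. We will then seek retention with intact EdU incorporation after depleting LRR1 or UBXN7.

**Limits.** Arrest outside S phase is inferred from markers, and dog cells may respond differently from human cells. Our conclusion will apply to this line and dose.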